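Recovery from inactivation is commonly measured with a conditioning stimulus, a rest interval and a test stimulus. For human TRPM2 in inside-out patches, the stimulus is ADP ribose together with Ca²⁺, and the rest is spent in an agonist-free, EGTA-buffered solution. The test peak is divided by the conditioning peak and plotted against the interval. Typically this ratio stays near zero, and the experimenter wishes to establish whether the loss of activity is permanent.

Most people first lengthen the rest, reasoning that nanomolar Ca²⁺ cannot matter to a channel activated by micromolar amounts. However, the relevant affinity belongs to the inactivated state, which appears to grip Ca²⁺ so tightly that the 1 nM left by 1 mM EGTA keeps it occupied. Additional minutes achieve little.

Change the buffer instead. A wash of 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES, at pH 7.1, reaches a calculated low picomolar level and permits partial recovery. Keep it free of Mg²⁺, a competitor for CDTA, and of ADP ribose, which reinforces the Ca²⁺-bound state. Supplement all baths with 10 µM dioctanoyl-PIP₂ and 200 µM AMP.

Sample from ten seconds to several minutes with sparse 1–2 s pulses, since testing inactivates channels again. Fit the normalized peaks against accumulated wash time, and give both the time constant and the plateau.

Support for this explanation is still qualitative, so confirm that a single patch recovers after CDTA but not after an equally long EGTA wash. Such recovery need not occur in intact cells.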